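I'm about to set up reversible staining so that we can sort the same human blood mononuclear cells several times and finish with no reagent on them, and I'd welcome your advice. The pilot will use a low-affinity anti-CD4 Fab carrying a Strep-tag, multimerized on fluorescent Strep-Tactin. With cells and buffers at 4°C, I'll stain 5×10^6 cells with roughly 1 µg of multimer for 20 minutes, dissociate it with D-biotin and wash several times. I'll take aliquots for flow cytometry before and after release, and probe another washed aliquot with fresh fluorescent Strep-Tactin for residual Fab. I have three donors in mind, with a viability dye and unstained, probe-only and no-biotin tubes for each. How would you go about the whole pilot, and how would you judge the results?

I'll start with what each ingredient does to these cells. The Fab holds on through avidity, so once biotin breaks up the multimer, it should fall off during washing. Could it be internalized first and escape my surface probe? That would require appreciable endocytosis, which is nearly stopped at 4°C, and the Fab has no Fc region to encourage uptake. With a chilled centrifuge, I expect very little. Swallowed multimer would also remain fluorescent after release, so I would see it.

Biotin is harmless over this exposure, but carryover could block the fresh probe. Spinning down and washing four times at roughly a hundredfold each takes 1 mM to about 10 pM, far below the probe's binding capacity. I would use PBS with albumin, since RPMI contains biotin.

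Dead cells and monocytes can hold reagent nonspecifically, and monocytes also express some CD4. That could raise the background, but gating on live single lymphocytes and examining monocytes separately handles it.

So I would run the pilot as planned. I'd preassemble Fab and Strep-Tactin for about 45 minutes, cold and dark, stain for 20 minutes, wash and read an aliquot. I'd then give two roughly ten-minute treatments with 1 mM biotin, followed by four large cold washes, allowing a few minutes in each for Fab to leave. The no-biotin tube gets identical handling. Finally, I'd read the released cells, probe one aliquot and restain another with complete multimer.

In each donor, I expect a distinct bright population of roughly 30 to 60% of lymphocytes. Success means that released cells match unstained cells, reprobed cells match probe-only cells, and the no-biotin tube stays bright. Restaining should restore the original frequency and brightness, with viability above about 90% and good recovery. That would show removal down to the detection limit and justify moving on to serial cold sorts.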